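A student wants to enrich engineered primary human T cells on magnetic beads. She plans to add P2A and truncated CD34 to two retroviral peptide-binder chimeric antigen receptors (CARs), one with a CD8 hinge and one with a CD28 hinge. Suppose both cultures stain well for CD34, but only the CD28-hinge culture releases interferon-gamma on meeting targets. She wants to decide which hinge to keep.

**Would enriching to equal CD34 purity make the comparison fair?**

No. CD34 reports transduction. In this system, one CD8-hinge CAR is poorly expressed with the cassette despite good staining, yet works without it.

**What should she check first?**

She should blot both exact constructs for CD3ζ, using equal protein, similar CD34-positive fractions and an untransduced lane. The CAR runs above native CD3ζ.

**What if the CD8-hinge band is much weaker?**

The poor response then cannot be counted against the hinge. She should keep both designs and compare them without the cassette.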